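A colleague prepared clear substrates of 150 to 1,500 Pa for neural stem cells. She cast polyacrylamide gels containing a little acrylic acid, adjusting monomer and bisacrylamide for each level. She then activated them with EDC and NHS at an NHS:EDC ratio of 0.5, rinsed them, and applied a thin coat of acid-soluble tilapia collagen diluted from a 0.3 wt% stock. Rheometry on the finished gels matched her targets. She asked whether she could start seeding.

The moduli of these substrates arise during acrylamide polymerization, when monomer and bisacrylamide form the network that bears the load. The later EDC/NHS treatment activates carboxyl groups so that collagen can attach, and a thin protein coat contributes little to bulk stiffness.

A ratio of 0.5 would deserve attention if she were using those reagents to turn the 0.3 wt% acidic collagen solution itself into a gel. In that case, their crosslinks determine the modulus, and high NHS proportions make it respond irregularly to dose. She would then hold the ratio at 0.1, vary EDC between about 22 and 100 mM, and add no neutralizing buffer.

Here the polyacrylamide had already set before either reagent touched it, and she measured the finished product. Her ratio is an ordinary choice for attaching protein, and there is no reason to change it or recast the series. She should complete the normal washes, equilibrate the gels in medium, confirm that the coating is even as she would for any batch, and seed the cells.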